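A cardiac researcher would naturally assume that fibroblasts whose activation reporter is dark are resting. Yet soon after a heart attack in mice, most cells containing the activation protein are still dark, probably because the reporter lags. The "resting" sample is full of activated cells.

Anatomists meet something similar when they trace cortical neurons projecting to lower brain regions and assign the remainder to another class. Small injections miss the earliest-born cells, which can reverse the apparent birth order. In both cases, cells that the tool failed to reach are read as true negatives. That brings me to your plan.

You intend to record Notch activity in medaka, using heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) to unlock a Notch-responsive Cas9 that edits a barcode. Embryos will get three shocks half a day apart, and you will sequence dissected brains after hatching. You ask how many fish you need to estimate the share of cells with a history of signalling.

Your estimate requires the switch to work in every cell. Wherever it fails, a cell stays blank whatever happens to it. Your locked cells would be the dark fibroblasts and untraced neurons, so you would underestimate signalling, and extra fish would only make the wrong number more precise.

In zebrafish, limited evidence indicates that three spaced shocks barely improve on one, which edits about a fifth of brain barcodes, probably because each supplies CreERT2 only briefly. An early shock followed by sixteen pulses reaches about four fifths, with larger deletions but no detectable extra deaths.

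For medaka this is only a suspicion, so pilot it first. Start from the zebrafish recipe: 35 minutes at 37°C in mid-gastrulation (8 hours post-fertilization in zebrafish), 10 µM 4-OHT overnight, then single embryos in PCR tubes with 100 µl of that solution, cycled sixteen times through 25 minutes at 37°C and 45 at 28.5°C. Adjust for medaka's development and heat response, compare editing and survival with three-shock siblings, and calculate your fish numbers from the better schedule.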